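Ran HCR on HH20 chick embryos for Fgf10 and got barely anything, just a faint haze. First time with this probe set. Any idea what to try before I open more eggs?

My best bet is a weak signal from a modestly expressed gene, so try more probe first. Using spare fixed embryos, run Fgf10 alongside a proven probe in another channel, plus a no-probe control. Look in the limb bud mesenchyme, which should be clearly positive at HH20.

1. If only Fgf10 fails, confirm that the set targets chicken and its initiator matches your hairpins. Then raise the probe from the usual 4 nM to 16 to 20 nM, hybridize overnight at 37°C and amplify overnight at room temperature. Use 647, since autofluorescence is worst in green.
2. If both probes are weak, suspect amplification or permeability. Heat h1 and h2 separately to 95°C for 90 seconds, cool for 30 minutes in the dark, and use each at 60 nM. If staining is only superficial, try 10 µg/mL proteinase K for 10 to 20 minutes, then postfix.
3. If the haze also appears without probe, background may be hiding your signal. Lengthen the washes, clear the tissue and image by confocal.

Before discarding your stained embryos, cut off a limb bud and image it close to the coverslip, as that may reveal the domain. If Fgf10 stays blank even on sections, ask for a larger probe set, ideally 30 or more pairs if the transcript allows.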